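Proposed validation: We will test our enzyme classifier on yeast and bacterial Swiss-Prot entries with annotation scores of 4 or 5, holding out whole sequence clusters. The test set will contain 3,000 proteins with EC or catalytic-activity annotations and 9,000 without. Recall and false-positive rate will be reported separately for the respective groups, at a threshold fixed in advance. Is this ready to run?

Colleague's comments: Many reviewers would object to the class imbalance, but you report a separate rate within each class, so the ratio does no harm. The asymmetry that matters is in the evidence, since one class needs a positive statement and the other is assigned by default. Whatever the record keepers have left incomplete lands in the default class, where correct detections look like blunders.

Your 9,000 probably include several hundred enzymes or more. If 5% were enzymes and the model flagged 60% of those, a true false-positive rate of 3% would read as nearly 6%, and readers would think the tool twice as careless as it is.

Please add one stage. An entry can score 5, lack both annotations and still describe a catalyst, so the 9,000 need grading on their remaining fields. Without consulting predictions, separate explicit enzymes, likely enzymes suggested by name or family, nonenzymes with a recognised role and no catalytic evidence, and uncertain cases. Give the count, mean probability and fraction flagged for each. Keep your overall figure, described as positive calls among proteins lacking enzyme annotation, and set next to it the rate among supported nonenzymes, including and then excluding the uncertain cases.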